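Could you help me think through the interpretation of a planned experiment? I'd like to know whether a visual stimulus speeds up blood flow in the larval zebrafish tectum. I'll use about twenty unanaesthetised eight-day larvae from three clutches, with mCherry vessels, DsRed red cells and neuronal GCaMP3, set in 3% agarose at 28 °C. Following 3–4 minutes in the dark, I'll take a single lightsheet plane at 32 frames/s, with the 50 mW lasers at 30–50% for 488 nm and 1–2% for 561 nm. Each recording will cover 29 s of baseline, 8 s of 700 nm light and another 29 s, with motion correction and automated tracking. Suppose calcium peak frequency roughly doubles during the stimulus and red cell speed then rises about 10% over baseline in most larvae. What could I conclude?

The 488 nm sheet does more than excite GCaMP, because the larva can see it and it deposits some heat. Switching it on after darkness could therefore change tectal activity and flow. However, it stays constant through all three periods, so to mimic your result it would need to produce a 10% rise beginning about half a minute later, just after a calcium response confined to the stimulus. An onset response should appear during baseline, and warming should give a gradual drift. Neither fits that timing well, and steady blue light is more likely to blunt the red response. A flat late baseline and a few recordings with the stimulus omitted would confirm this.

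The red light could also leak into the detector or startle the larva. The green emission filter should reject 700 nm, and an added glow would not readily create repeated calcium peaks or faster cell displacement after the light goes off. Arousal is more credible, since a modest rise in heart rate could contribute to a 10% speed change. That would affect the mechanism, although the stimulus would still have accelerated flow.

You could reasonably conclude that, under these imaging conditions, the visual stimulus increases tectal neuronal activity and is followed by a roughly 10% increase in red cell speed. This is consistent with neurovascular coupling at eight days. To claim specifically local regulation, show that heart rate or speed in a vessel outside the visual areas does not rise comparably, and measure tectal vessel diameter in the mCherry channel.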